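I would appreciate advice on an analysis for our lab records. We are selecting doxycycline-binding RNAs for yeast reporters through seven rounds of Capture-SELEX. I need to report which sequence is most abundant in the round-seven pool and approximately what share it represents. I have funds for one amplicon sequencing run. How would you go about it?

Most people would sequence the final pool and count reads, and that is correct here. Capture can leave a strong regulator rare, which matters when you want the library's best switch. Your question concerns only what round seven contains, so anything lost earlier has no bearing on it.

Reverse-transcribe the pool and amplify duplicate samples with few PCR cycles. Sequence them, trim the primers, filter poor reads, and count identical sequences. Check that the duplicates agree, then report the leading sequence and its fraction of the retained reads.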